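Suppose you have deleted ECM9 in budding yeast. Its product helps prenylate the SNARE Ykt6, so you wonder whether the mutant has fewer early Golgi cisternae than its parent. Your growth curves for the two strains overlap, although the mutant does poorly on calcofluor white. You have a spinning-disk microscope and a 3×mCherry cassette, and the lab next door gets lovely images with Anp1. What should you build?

Before you order primers, ask what Anp1 does for a living. Like Mnn9, it is a mannosyltransferase subunit that helps build the wall, and that gives you two problems.

You may never get the strain. A bulky tag probably weakens the enzyme a little. The parent can afford that, but ecm9Δ apparently cannot, however well it grows untagged.

And if you do get it, the pictures may mislead you. These enzymes stay in the Golgi by retrograde transport, and the ecm9Δ Golgi holds less of them. A cisterna too dim to see gets counted as missing. Shrinking the tag won't help with that.

So first, write down the mutant's defects. Calcofluor or zymolyase sensitivity, a thin mannoprotein layer and underglycosylation all warn you off the mannosylation machinery.

Second, cross out that whole pathway, backups included. Vrg4 goes too, because it feeds those enzymes GDP-mannose.

Third, pick something already tagged in this mutant. Start with the Golgi membrane protein Yol107w, which accepts C-terminal 3×EGFP in both backgrounds. If you want it red, you must check brightness, tolerance and cis specificity yourself. Sec7 accepts 3×mCherry, but it shows you the late Golgi.

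Fourth, transform both strains side by side, with SEC7 as a control. If only your candidate fails, and only in the mutant, suspect a genetic interaction and change markers. Distrust a rare survivor, which may carry a suppressor or a shortened tag.

Fifth, confirm the compartment against Anp1 in the parent. In both strains, compare your marker with Sec7 and measure total and punctate fluorescence. Only then count, and check that restoring ECM9 reverses any difference.

The evidence here is limited to one deletion in one background, with lethality inferred from failed construction. You can test it by tagging a heterozygous diploid and dissecting tetrads. Where glycosylation and recycling are intact, Anp1 remains a good choice.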